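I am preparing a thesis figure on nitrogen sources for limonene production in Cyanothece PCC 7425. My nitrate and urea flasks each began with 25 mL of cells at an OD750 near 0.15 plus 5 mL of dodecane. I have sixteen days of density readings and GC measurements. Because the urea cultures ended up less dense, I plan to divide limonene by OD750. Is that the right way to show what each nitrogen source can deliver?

Readings like yours arise from two overlapping effects: how well cells grow on the nitrogen source, and how well they tolerate dodecane in that medium. Sparse PCC 7425 cultures suffer from the solvent on urea while hardly responding to it on nitrate. Identical overlays therefore do not cancel out, and dividing by OD750 can hide the lost growth.

Rerun both media at equal nitrogen, which means 1 mM urea against 2 mM nitrate. In each, give three flasks dodecane immediately, give three dodecane after 72 hours, and leave three without. Express overlaid growth as a fraction of the matching solvent-free growth to isolate the solvent's effect.

For the figure, plot all recovered limonene, including earlier samples, per liter of culture. Expect the later addition to help on urea, since healthier growth outweighs the probably small early loss to evaporation. Nitrate should still lead by about twofold or more.

Few timings have been examined, so measure your own gain. If inhibition remains, try a longer wait or a heavier inoculum.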